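A control is untreated only if nothing else in the experiment supplies the treatment. Otherwise it reads high, and the factor you add seems to matter less than it does.

Bacteria fed casamino acids illustrate this. The protein digest is meant as food, but it also brings iron into the cells by way of an unidentified compound. An iron carrier under test then offers little extra growth.

So does maltose-binding protein, used as a molecular ruler because it shuts on binding maltose. Preparations from mammalian cells can be shut already, probably on a host ligand, so maltose does nothing and the "open" measurement is wrong.

Use these cases in the following exercise.

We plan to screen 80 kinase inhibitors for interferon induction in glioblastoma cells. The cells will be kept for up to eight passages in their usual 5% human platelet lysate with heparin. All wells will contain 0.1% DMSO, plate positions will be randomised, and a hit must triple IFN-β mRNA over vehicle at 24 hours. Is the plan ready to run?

To solve this, look for an undefined input that reaches the controls too. Matching wells cannot reveal it, because both sides are raised. The lysate corresponds to the digest, and the vehicle wells to the prematurely shut protein. Real inducers could miss the threefold cutoff.

The plan needs changing, because platelet lysate can activate IRF3, IFN-β and MxA in these cells, and even 2.5% sustains signalling. At the first passage, move cells into 10% fetal bovine serum. After two or three passages, compare unstimulated phospho-STAT1 and transcripts with lysate and serum-plus-heparin cultures, normalising everything to serum vehicle. Screen in serum when its baseline is low and stable and transfected poly(I:C) induces IFN-β.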